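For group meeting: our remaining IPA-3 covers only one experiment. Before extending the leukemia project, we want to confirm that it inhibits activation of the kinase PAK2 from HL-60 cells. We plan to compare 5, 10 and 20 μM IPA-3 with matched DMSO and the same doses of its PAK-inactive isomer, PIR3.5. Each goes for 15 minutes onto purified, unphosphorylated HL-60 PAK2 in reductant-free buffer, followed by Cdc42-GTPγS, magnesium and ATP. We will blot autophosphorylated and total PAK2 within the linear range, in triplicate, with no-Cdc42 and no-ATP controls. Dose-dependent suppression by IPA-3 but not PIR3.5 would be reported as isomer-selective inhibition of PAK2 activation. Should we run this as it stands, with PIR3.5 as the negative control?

With only one experiment's worth of compound, the main concern is whether anything in the design could hide real inhibition or imitate it.

IPA-3 acts covalently on the regulatory region of group I PAKs and prevents their activation, but does little to kinase that is already active. The plan uses unphosphorylated PAK2 and adds the compound before Cdc42, which is the right order. The no-ATP control will show any pre-existing phosphorylation, and the no-Cdc42 control will expose activator-independent activity, such as that from a cleaved kinase. IPA-3 also depends on an intact disulfide, but the reductant-free buffer protects this.

That buffer raises the possibility of nonspecific thiol chemistry, since a reactive disulfide could modify cysteines on PAK2 or Cdc42. This is where PIR3.5 matters. It is an isomer that retains the disulfide and has broadly similar hydrophobicity, so it is a reasonable comparator for generic reactivity and aggregation. If it suppressed activation too, the stated criterion would correctly withhold the claim. It cannot prove where IPA-3 binds, but the proposed wording makes no claim about a binding site.

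Could PIR3.5 have effects of its own that spoil the comparison? In intact HL-60 cells, redox stress or toxicity from either isomer could alter PAK2 phosphorylation indirectly. Here the cells only supply the protein, so those routes are absent. Any direct effect on the reaction would be visible against matched DMSO.

The doses are sensible for an inhibitor that acts in the low micromolar range, and 15 minutes is a reasonable preincubation. Inhibition may already be strong at 5 μM, which would flatten the trend, but a fourfold range should still be informative, and no IC50 is being claimed. Blotting total PAK2 guards against mistaking protein loss for inhibition, while linear-range detection and triplicates should resolve a substantial effect.

Finally, the conclusion fits the assay. A positive result would establish isomer-selective inhibition of the activation of purified PAK2, leaving activity in leukemia cells as a question for the extended project.

None of these concerns justifies spending scarce compound on a different design. Run it as it stands, with PIR3.5 as the negative control.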